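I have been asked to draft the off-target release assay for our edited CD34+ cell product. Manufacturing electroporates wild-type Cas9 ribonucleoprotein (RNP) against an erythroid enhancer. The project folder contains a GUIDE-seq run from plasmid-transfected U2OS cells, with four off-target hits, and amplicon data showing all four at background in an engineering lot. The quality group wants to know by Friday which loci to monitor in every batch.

I should recommend sequencing computationally predicted sites together with those four in CD34+ cells before we fix the release panel. Otherwise we could monitor unedited loci for years while an edited one goes unwatched.

Prolonged plasmid expression usually gives more off-target cutting overall, but that doesn't guarantee that U2OS revealed the sites most vulnerable in our product. Tag capture can miss rare breaks, and the order of susceptibility can change between systems.

I'll run COSMID, allowing up to three mismatches in the 19 PAM-proximal bases, and merge the output with our hits. That should give dozens of loci, and a negative in U2OS won't disqualify any. We'll deep-sequence them all after the manufacturing electroporation, against unedited cells from the same donor, and repeat weak signals in other donors.

If anything is edited, I'll propose trying high-fidelity Cas9, checking on-target editing and viability too. Sites still edited under the final process belong in the release assay. My justification will give the nomination methods, site count and detection limit, and note that short amplicons miss large rearrangements.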